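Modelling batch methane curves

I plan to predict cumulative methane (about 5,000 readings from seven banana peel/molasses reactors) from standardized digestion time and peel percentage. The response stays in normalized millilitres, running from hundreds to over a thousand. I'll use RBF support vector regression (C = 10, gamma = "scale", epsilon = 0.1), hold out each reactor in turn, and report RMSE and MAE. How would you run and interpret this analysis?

Held-out RMSE and MAE will estimate how well the model predicts a new reactor's curve, in normalized millilitres. Fit the scaler and model on six reactors, predict the seventh, and repeat. Report both errors for each reactor and their averages, and plot predicted against observed curves. Your replication is seven reactors, since successive readings are strongly correlated. An RMSE well above the MAE points to stretches of large error, which the plots will locate.

Could the preset epsilon determine that accuracy? It sets the band within which residuals go unpenalized, in the units of the response, so it would have to approach the size of typical errors to matter. Here it is 0.1 mL against volumes of hundreds to over a thousand. Even a tenfold increase gives only 1 mL, while replicate reactors could easily differ by tens of millilitres. Using 0.01 or 1 should therefore give practically the same errors.

Keep epsilon at 0.1, and read the results as this model's accuracy for new reactors under the conditions you tested.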